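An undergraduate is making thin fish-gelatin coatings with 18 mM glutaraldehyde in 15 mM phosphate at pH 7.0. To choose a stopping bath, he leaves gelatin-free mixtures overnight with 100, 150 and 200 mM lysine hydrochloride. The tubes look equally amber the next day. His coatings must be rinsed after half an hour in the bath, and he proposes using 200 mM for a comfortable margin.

**Question 1. Do the amber tubes justify his choice?**

No. They suggest similar final conversion but cannot show which got there first. Each increase in lysine hydrochloride also increases salt, which can slow the reaction enough to outweigh the additional amine.

**Question 2. What should he measure instead?**

He should track clear replicates containing 20, 50, 100, 150 and 200 mM at matching pH and temperature, recording background-subtracted absorbance at 437 nm at five-minute intervals and again after a day. He also needs 50 mM with 150 mM NaCl added. If that curve drops toward the 200 mM curve, salt explains at least part of the delay.

**Question 3. How does he decide, and how sure can he be?**

He divides every reading by one reference, the final absorbance common to the stronger baths, and picks the largest fraction at half an hour. The answer may lie around 50 mM, although support for that figure is narrow. Colorless products escape detection, so he should confirm that washed coatings stop stiffening and let a direct aldehyde assay settle any disagreement.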